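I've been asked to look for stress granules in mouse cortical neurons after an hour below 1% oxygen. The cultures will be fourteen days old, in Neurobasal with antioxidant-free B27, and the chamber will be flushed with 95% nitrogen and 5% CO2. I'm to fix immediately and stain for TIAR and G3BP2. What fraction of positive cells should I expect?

Drifting pH would be the standard worry, but the CO2 in the gas covers that.

I'm less comfortable that the neurons will be stressed in a solution formulated for their survival. Protective ingredients can hide a stress response, and stripping them from the supplement does nothing about those in the base.

Neurobasal itself contains about 0.23 mM pyruvate. I know that pyruvate can prevent hypoxic granules in glioblastoma cells, though the antioxidant explanation is only a suggestion. Without it, most of those cells can respond in one to two hours. I can't transfer that fraction to neurons. I do suspect that my count would be low, and that I'd mistake it for neuronal resistance.

I'll get the expected value from a pilot. An hour before hypoxia, I'll rinse one set into serum-free, high-glucose DMEM with glutamine and no pyruvate, another into that medium plus 1 mM pyruvate, and leave a third in Neurobasal. The add-back should distinguish losing pyruvate from losing B27. Each set gets a normoxic twin, which must stay negative before I credit any granules to hypoxia.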